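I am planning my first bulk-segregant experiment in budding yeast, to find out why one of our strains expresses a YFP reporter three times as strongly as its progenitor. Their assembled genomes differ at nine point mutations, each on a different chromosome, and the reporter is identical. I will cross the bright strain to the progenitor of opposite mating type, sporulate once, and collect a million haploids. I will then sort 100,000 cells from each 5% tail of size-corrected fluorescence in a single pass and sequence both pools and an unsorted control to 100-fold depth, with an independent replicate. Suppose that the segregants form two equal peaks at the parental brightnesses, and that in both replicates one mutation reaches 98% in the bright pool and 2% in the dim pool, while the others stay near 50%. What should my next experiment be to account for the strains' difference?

Two equal peaks at the parental brightnesses are what you expect when one locus controls a trait in haploids. If two unlinked mutations were both required, only a quarter of the segregants would be bright, and if several contributed substantially, you would see intermediate levels. Your sequencing points the same way, so the question is whether anything could have singled out the wrong mutation.

Chance is a poor candidate. With 100,000 cells in each pool, the sampling noise comes mostly from the hundred reads, which give about five percentage points of error around 50%. A split of 98% against 2%, obtained twice, is far beyond that. A growth or germination advantage would push both pools in the same direction and show in your unsorted control. The missing 2% needs no special explanation either, since a few missorted cells or surviving diploids would supply it.

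Could the mutation merely sit beside the real cause? In a cross between distant strains that would be the main worry, because a mapped interval can hold hundreds of variants. Your assemblies show only one difference on that entire chromosome. An undetected change in a nearby repeat remains possible, but nothing suggests one, and editing the candidate would expose it more directly than finer mapping would.

The other eight mutations have also had a fair test. Each 5% tail is the outer tenth of its peak, so a mutation that appreciably shifted brightness within a peak should have been enriched there. Their staying near 50% leaves room for small effects, but hardly for much of a threefold difference. More sorting or deeper sequencing would be unlikely to change your candidate.

Go straight to a reciprocal allele replacement. Put the mutation into the progenitor, restore the original base in the bright strain, and measure a few independent, sequence-confirmed clones of each beside both parents. I strongly expect the brightnesses to swap, and if they do so fully, that one base accounts for the difference between your strains.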